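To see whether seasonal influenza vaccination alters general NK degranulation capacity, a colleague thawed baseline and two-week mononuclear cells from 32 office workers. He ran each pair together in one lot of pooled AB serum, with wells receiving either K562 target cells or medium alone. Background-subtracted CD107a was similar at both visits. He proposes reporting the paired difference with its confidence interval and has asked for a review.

His analysis is appropriate. Pooled serum complicates vaccine comparisons when influenza antigen is in the well, because existing IgG binds it and supports CD107a and CD25 even at baseline. That setting calls for paired plasma and IFN-γ measurements with IgG depletion, though findings vary between laboratories and need local checking.

Here the only stimulus is K562, which NK cells recognize without antibody, and influenza IgG has no antigen to bind. He should make the usual viability checks and report the paired estimate as planned, concluding that K562-induced degranulation showed no detectable change.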